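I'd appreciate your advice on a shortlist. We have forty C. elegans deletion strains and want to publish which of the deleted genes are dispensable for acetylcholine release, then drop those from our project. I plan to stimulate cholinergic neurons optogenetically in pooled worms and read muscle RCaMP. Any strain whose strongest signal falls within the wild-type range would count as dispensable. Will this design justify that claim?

Drop that rule, and compare peak-normalised traces as well as raw peaks across 120 seconds of stimulation. Severe loading or priming defects can preserve the peak while bringing the decline forward, so you could discard important genes. After baseline and blue-light offset correction, divide each trace by its own peak. Before screening, verify that unc-17(e113) separates reproducibly from wild-type variation. Even two normal measures cannot establish dispensability, because the priming mutant unc-18(e234) has no early decline. Prioritise the abnormal strains, and require evoked-current recordings before calling any remaining gene dispensable.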